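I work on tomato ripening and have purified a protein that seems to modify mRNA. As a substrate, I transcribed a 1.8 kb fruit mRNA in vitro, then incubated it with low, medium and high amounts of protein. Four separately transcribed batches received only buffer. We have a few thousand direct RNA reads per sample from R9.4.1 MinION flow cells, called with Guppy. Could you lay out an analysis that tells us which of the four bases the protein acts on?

Base the assignment on the individual sites that change most relative to your buffer samples. Adding up mismatches for each letter can point to the wrong one. Uridine is the most error-prone base in this system, and its total can rise most even when the modification is on cytidine. The pore senses roughly five nucleotides at once, so disturbed neighboring U calls are a plausible, though untested, cause. An overall background correction cannot remove an increase that really falls at U.

1. Align all samples to the transcript with identical settings, and count matches and mismatches at each position.
2. Compute each site's error rate as mismatches / (matches + mismatches).
3. Compare the four buffer batches. Exclude sites with too little coverage for their rates to agree, and use the remaining variation to define a noise threshold.
4. For each treated sample, subtract the mean buffer rate at the same position. This is the essential correction, because it stops chronically miscalled sites from dominating.
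5. Sort by that difference and check that the leading sites exceed noise. Count A, C, G and U in the upper and lower 5%, about 90 positions apiece.
6. Choose the base that is overrepresented in the upper group relative to both the lower group and the transcript's composition.
7. Repeat with other cutoffs, such as 2% and 10%. Then analyze a buffer batch as though it were treated. The enrichment should survive the first check and disappear in the second.
8. Seek support from indel rates and from dwell times in five-base windows centered on the candidate. Judge the size of any shift rather than its P-value. Dwell changes may be slight, and raw currents can miss real modifications.

The result suggests a parent base without identifying the chemistry or calling single molecules. It is unreliable for 2′-O-methylation, and an enzyme that targets only a few sites may yield no enrichment. The approach has had little validation across sequences, so test it on your tomato transcript made with known modified nucleotides.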